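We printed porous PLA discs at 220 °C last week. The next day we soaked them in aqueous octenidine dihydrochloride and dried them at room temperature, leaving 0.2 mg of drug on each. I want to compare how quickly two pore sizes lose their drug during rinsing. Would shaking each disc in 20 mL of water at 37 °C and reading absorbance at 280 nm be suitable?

Yes, water suits this comparison. Octenidine can lose water solubility when the drug itself is heated to around 220 °C, which makes a surfactant medium the better starting point for melt-loaded prints. Yours was added after printing and dried without heat, so the purchased salt's solubility applies. Complete release would give just 0.01 mg/mL, comfortably within sink conditions.

Go ahead as planned, sampling frequently at first. Replace each aliquot with warm water, correct for the drug withdrawn, and use uncoated discs as blanks. Then compare the fractions released over time.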